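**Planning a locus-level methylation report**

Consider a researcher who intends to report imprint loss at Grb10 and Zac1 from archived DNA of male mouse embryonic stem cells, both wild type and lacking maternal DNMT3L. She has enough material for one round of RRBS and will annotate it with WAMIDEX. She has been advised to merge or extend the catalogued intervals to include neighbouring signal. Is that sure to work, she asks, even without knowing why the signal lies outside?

For these cells, this assay and these coordinates, revising the intervals recovers the missed hits, and she should plan on doing it. At Grb10 and Zac1, about half to nearly all hypomethylated CpGs lie between or just beyond the catalogued control regions. Strict overlap discards them, leaving counts that are easily misread as a weak effect or inadequate coverage.

The likely explanation is that the catalogue divides or cuts short a continuous imprinted region. Patchy RRBS coverage may also enlarge the outlying share by sampling a gap much better than the intervals on either side. She does not have to choose between these accounts, because revision recovers the hits under both. Her exact gain will depend on which CpGs her libraries cover.

The procedure has five steps.

1. Sequence three biological replicates of each genotype. Cells lacking maternal DNMT3L show severe loss at maternal control regions and little change elsewhere, which makes the contrast useful for drawing boundaries.
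2. Test individual CpGs across the genome before using any annotation. Suitable starting thresholds are at least 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01.
3. Display the hits alongside the catalogued intervals, including the sequence between and beside them. This is the step that an ordinary overlap omits.
4. Identify adjoining hits that fall from about 50% to very low methylation. The starting value reflects methylation of one parental allele, and the fall reflects its loss.
5. Merge intervals across gaps containing such hits, and extend outer boundaries to include those in the flanks.

She should use her DNA for the planned RRBS run, score Grb10 and Zac1 over the revised intervals, and give both the catalogued and revised coordinates in her report.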